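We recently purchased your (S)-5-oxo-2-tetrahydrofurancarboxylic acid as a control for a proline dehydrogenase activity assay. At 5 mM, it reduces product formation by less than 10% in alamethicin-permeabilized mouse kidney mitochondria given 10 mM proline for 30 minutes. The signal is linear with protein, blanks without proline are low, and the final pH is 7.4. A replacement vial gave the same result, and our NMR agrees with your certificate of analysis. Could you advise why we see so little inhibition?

The most likely reason is that this compound (S-5-oxo) is a poor inhibitor in mouse kidney mitochondria under these conditions, so we recommend L-tetrahydro-2-furoic acid (THFA) instead. S-5-oxo is a fairly weak, reversible competitor, and 5 mM may achieve little against 10 mM proline even in liver, where respiration is more sensitive to it. Your NMR and replacement vial make a faulty solid unlikely, and alamethicin should remove the entry barrier. Competition may not explain the whole shortfall, however, so we suggest step 1, with the others if you need to keep S-5-oxo:

1. Run THFA alongside at 5 and 10 mM. The higher dose should remove most of the activity. If it works where fresh S-5-oxo does not, the assay is sound and S-5-oxo is too weak in your preparation. If neither works, even at low proline, verify the readout, for example by detecting pyrroline-5-carboxylate with o-aminobenzaldehyde and including a heat-inactivated blank.
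2. Lower the proline. Compare 0.5, 2 and 10 mM against 0, 5, 10 and 20 mM inhibitor, added five minutes beforehand, with pH and salt matched. Stronger inhibition at low proline supports competition. Recheck linearity with time, as the signal will be smaller.
3. Check the working solution. S-5-oxo is a lactone and can hydrolyze to 2-hydroxyglutarate, especially if the pH overshoots during neutralization. Prepare it just before use, on ice, adding dilute base slowly. If your NMR was of freshly dissolved solid, repeat it on the neutralized stock.
4. Sample at 5, 10 and 30 minutes. Inhibition that fades suggests loss during the assay, in which case use the shortest reliable incubation.

For a routine reversible control, we would choose 10 mM THFA, as it works in mouse kidney even with 10 mM proline, is better characterized and has no lactone to hydrolyze. If you need more complete inhibition, lower proline to 1 to 2 mM or use the irreversible inhibitor N-propargylglycine. For the latter, start with 1 to 5 mM for 15 to 30 minutes before adding substrate, because proline protects the enzyme, and preincubate the vehicle control for the same time.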